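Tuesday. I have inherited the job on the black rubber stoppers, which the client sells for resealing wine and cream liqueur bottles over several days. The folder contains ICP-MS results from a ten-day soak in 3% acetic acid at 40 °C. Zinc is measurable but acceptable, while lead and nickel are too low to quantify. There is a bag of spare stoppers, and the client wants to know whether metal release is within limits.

I can't clear these for alcohol or cream yet. Rubber that yields almost no lead or nickel to acid can still fail in 50% ethanol, and only measuring will tell me whether this compound does. I'll soak unused replicates in that liquid, with matching blanks, at 2 mL per cm² for ten days at 40 °C, then remove the ethanol before ICP-MS. The acid figures still count, especially for zinc. For each element, I'll set max(acid, ethanol) against the limit. Meanwhile, I must list both intended uses as untested.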